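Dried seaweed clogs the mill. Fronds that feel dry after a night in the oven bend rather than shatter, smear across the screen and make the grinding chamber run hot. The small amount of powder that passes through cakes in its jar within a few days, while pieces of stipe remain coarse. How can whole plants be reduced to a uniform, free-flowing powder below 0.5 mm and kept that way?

The seaweed is almost certainly still damp inside. Fronds that bend are too wet to mill, and their salts and sugars take up more moisture from the air, while mill heat makes them stickier still.

Rinse fresh plants briefly in fresh water to remove surface salt. Separate the stipes, slice them 2 to 3 mm thick and cut the blades into 2 cm pieces. Dry in thin layers with forced air at 50 to 60 °C to constant weight, often 24 to 48 hours, or freeze-dry if heat-sensitive compounds matter. Cool in a desiccator and test a thick piece, which should snap cleanly.

Mill straight away, first through a 2 to 4 mm screen in a cutting mill and then through 0.5 mm, feeding slowly and pausing whenever the chamber warms. Run stipe separately. If brittle material still smears, heat is the cause, so chill it with liquid nitrogen or dry ice in a suitable vented mill. A ball mill also deals well with small amounts of stubborn stipe.

Sieve, regrind all the oversize and blend everything back together, because discarding stipe changes the composition. Let chilled powder warm in a desiccator with a vent, so that gas escapes without moisture condensing.

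Finally, dry the powder for a few more hours and store it in small, airtight jars over silica gel. Your caked powder can be redried and sieved.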